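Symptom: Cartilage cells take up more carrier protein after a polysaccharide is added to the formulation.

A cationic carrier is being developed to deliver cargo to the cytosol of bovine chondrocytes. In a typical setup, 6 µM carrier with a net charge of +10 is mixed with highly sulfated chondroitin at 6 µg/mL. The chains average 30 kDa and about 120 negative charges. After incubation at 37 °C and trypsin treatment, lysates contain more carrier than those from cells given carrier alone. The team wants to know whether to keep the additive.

Likely cause: Like heparin, long and highly sulfated chondroitin chains can cluster a protein that outnumbers their binding sites. Cells appear to endocytose the resulting particles readily, so uptake can climb severalfold. Reading this as improved delivery is premature, because lysates include everything trapped in endosomes. More trypsin will not remove that material.

What to do:

1. Find the ratio of carrier to chains, R. Dividing µg/mL by kDa gives 6/30 = 0.2 µM chains, so R is 30.

2. Find how many carriers a chain holds, n. Use calorimetry if available, or divide the charges for a rough figure. Here, 120/10 gives 12, so carrier is in excess.

3. Run a dose series on both sides of R = n. This step matters most, because carrier excess permits either enhancement or inhibition, and outcomes vary from lab to lab. Here R reaches n at 15 µg/mL and n/3, the starting point for competition, at 45 µg/mL. Try 0, 2, 6, 15, 45 and 135 µg/mL. Expect any boost to give way to inhibition as chains become plentiful, and plan replicates once you know where that happens.

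4. Examine carrier alone, a low dose and a high dose by dynamic light scattering. Leave dosing mixtures unspun and unfiltered unless you are deliberately testing particle removal.

5. Retest the enhancing dose at 4 °C to stop endocytosis. Look for inhibition relative to a chilled carrier-only sample, since cold lowers uptake by itself.

6. Substitute short chains of around 20 sugar residues. Fragments that do not aggregate the carrier should give no gain.

How to decide: An increase that accompanies particles, reverses on chilling and is lost with short chains points to aggregate endocytosis. Keep the additive for delivery only if a separate cytosolic readout shows a benefit. Use heparinases if you also need to know whether surface heparan sulfate is involved.

Limits: The mechanism is inferred from few systems. Serum, labels and concentration may move the crossover, so titrate in your actual formulation.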